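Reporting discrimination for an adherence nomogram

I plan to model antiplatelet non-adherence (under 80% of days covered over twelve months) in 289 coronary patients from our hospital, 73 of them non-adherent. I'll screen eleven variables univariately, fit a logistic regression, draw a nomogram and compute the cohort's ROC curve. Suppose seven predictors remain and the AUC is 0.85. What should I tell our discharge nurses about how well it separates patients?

Because the same patients are used to choose the predictors, fit the model and draw the ROC curve, 0.85 will be somewhat optimistic. The question is by how much. You have 73 events for eleven candidates, or about 6.6 per candidate, which is modest, but the search is small and the signal is strong. Assuming these are mostly single-parameter variables without data-driven cut-points, I would roughly expect optimism of 0.02 to 0.04. To reduce the model to mediocre discrimination, around 0.70, it would have to be several times larger, which is unlikely here. You can estimate it by bootstrapping, repeating both the screening and the fitting in each resample. Sampling uncertainty, roughly 0.05 either way, also leaves the model usefully discriminating.

A separate risk is that nurses hear 0.85 as "85% of flagged patients will be non-adherent". It actually describes ranking. As a rough illustration, a threshold with 75% sensitivity and 75% specificity would flag about 55 of your 73 non-adherent patients and 54 of the 216 adherent ones. About half of those flagged would therefore be non-adherent, against about one in ten of the rest. That is useful separation for directing counselling or follow-up calls.

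You can tell the nurses that the nomogram separates patients well in your hospital's cohort: given one patient who becomes non-adherent and one who does not, it gives the former the higher score about 85 times in 100. For similar new patients, expect slightly less, probably in the low 80s. Report the bootstrap-corrected AUC alongside the apparent one, and present a high score as a reason to offer extra support, with performance checked in later discharges.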